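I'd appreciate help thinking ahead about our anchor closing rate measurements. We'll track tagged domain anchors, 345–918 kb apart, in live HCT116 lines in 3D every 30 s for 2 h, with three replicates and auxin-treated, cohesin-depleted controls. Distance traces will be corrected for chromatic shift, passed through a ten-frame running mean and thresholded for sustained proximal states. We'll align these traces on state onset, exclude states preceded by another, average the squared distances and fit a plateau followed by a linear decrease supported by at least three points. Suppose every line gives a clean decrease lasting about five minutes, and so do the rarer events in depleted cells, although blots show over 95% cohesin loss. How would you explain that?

Let's draw a distance trace that drops instantly and pass it through our filter. Ten frames at 30 s span five minutes, so the step becomes a five-minute ramp. Squaring bends it somewhat, but it will still fit a plateau and a line, and neighbouring points share nine of their ten frames, so three supporting points offer little protection. We also align on a threshold crossing and exclude traces that were recently proximal. We have thus selected traces that go from far to near, and even random encounters will average into a tidy approach.

Could the remaining cohesin be responsible? A few percent could produce occasional real loops, and a blot can hide cells that escaped depletion. But extrusion at a common speed should take roughly 2.7 times longer across 918 kb than across 345 kb. Speeds or starting loop sizes would have to compensate in every line and happen to match our window, which is much less likely than a filter effect.

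Can we subtract the depleted curve, since it had the same processing? Without cohesin, the anchors start farther apart and move differently. The artificial slope is roughly the drop in squared distance divided by five minutes, so it differs between conditions and won't cancel. It will also tend to grow with domain size, which could look convincingly biological.

The likeliest explanation is that smoothing and onset alignment set the five-minute decrease, so we shouldn't convert its slope into an extrusion rate. Let's reanalyse with windows of 3, 5 and 20 frames, expecting the duration to follow the window. We can then use smoothing only to identify states, and refine onsets and fit on unsmoothed distances. Because selection bias remains, we should also run simulated traces with and without extrusion through the same pipeline. Only an approach that exceeds that null expectation supports a closing rate.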